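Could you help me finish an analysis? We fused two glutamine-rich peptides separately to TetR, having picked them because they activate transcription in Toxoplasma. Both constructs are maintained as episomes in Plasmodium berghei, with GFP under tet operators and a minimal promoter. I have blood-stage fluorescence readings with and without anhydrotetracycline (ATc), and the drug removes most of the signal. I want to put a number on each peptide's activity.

Subtracting treated from untreated fluorescence could assign strong activity to a peptide that has none. ATc dislodges the entire fusion, and unfused TetR can itself produce expression in P. berghei. Activity in Toxoplasma does not rule that out. Here is my plan.

1. Make three matched lines carrying the first fusion, the second fusion and TetR alone. The last is the decisive one. Keep the locus, promoters and reporter constant, and integrate single copies to eliminate variation in episome number.
2. Verify similar TetR protein abundance by western blot.
3. Read stage-matched schizonts with and without ATc. Include wild type for background, a fusion lacking operators for operator dependence, and constitutive GFP for scale.
4. Subtract the wild-type mean from each untreated mean, then divide each fusion's value by the TetR-only value. That is your fold activation. If the divisor is almost zero, give the difference between the lines.
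5. Claim activity only where a fusion significantly exceeds TetR alone over independent experiments. Comparable brightness means no detectable peptide contribution. Present the drug response separately, as the quality of the switch.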